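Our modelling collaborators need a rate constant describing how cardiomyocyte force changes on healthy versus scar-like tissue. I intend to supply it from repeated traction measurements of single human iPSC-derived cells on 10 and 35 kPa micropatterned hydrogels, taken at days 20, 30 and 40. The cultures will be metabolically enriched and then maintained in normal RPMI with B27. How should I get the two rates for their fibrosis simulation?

Settle the medium before fitting anything. Going back to glucose raises day 20 force and tends to cause later weakening and earlier death, especially on stiff substrates. The simulation would treat that medium-dependent decline as an effect of scarring alone.

Instead, enrich with lactate from about day 12 and maintain the cells in the same formulation throughout: glucose-free RPMI 1640, glutamine, B27 including insulin, and 4 mM sodium DL-lactate. Recovery in glucose is unnecessary. Transfer to gels around day 17 with 5 µM Y-27632 and 5% KnockOut Serum Replacement, removing both a day later. Feed at two-day intervals, and enrol at least triple your final number, with extra at 35 kPa.

For each cell that follows 1 Hz pacing, fit ln[F(t)/F(20)] = k(t − 20), with t in days. Average k by batch and stiffness. Send retention too, since these rates describe survivors. Expect modest gains on soft gels and roughly a plateau on stiff ones.

This advice rests on limited evidence, and reports conflict. Estimate k in both media over the full interval before handing it over.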